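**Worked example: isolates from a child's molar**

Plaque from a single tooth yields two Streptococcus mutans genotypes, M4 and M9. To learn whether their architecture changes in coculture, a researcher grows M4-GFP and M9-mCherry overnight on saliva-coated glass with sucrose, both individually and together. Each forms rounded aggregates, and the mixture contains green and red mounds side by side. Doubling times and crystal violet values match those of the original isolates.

Reporting that both genotypes naturally aggregate could erase a real difference, because M9 might ordinarily form a lawn. An mCherry construct can clump one isolate without affecting its neighbor, and matching doubling times and biomass do not rule that out.

The effect is sparsely documented, so check directly. Construct M4-mCherry and M9-GFP, then image the four labeled strains individually beside their parents, all counterstained alike. Should M9 clump only when red, while M4 matches its parent in both colors, repeat the coculture with M4-mCherry and M9-GFP and discard the original mixture's measurements.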